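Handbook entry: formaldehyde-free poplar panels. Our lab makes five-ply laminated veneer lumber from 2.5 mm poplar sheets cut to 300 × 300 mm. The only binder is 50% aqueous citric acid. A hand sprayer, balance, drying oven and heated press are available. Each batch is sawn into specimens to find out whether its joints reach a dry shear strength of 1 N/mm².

The usual habit is to coat both mating faces, but with citric acid alone this can cause severe delamination. Build every joint from one treated face and one bare face.

1. Select smooth, low-density sheets, because they absorb evenly.
2. Spray 12.1 g of solution (134 g/m²) onto the upper face of four sheets. Keep their undersides and the fifth sheet clean, so each coating meets untreated wood.
3. Mark the sprayed faces to prevent mix-ups, then dry for six hours at 60 °C to remove water.
4. Stack with marks upward, grain parallel and the clean sheet on top. A flipped sheet can bring two coatings together.
5. Press at 180 °C, using 1.5 MPa for 5 minutes, 3.0 MPa for 10, 1.5 MPa for 2.5 and 0.5 MPa for 2.5. The acid esterifies the wood's own polymers, so close contact is essential.
6. Inspect sawn edges and test dry shear. Dark brown joints are normal. If plies part, look for overspray or a reversed sheet before adding acid.

These settings are not optimised, and why paired coatings fail remains untested.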